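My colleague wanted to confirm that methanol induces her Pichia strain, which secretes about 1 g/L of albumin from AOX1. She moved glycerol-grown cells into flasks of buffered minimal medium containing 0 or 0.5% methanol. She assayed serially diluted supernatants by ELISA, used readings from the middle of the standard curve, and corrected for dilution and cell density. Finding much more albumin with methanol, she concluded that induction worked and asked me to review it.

Her conclusion stands. A methanol-free control becomes unreliable when a strong secretor sits on a membrane over buffered complex agar, where hours of accumulated basal secretion can apparently saturate the stain and make uninduced patches look fully induced. She measured diluted liquid supernatants within the standard curve, so her signal tracks the amount of albumin and has no such ceiling. The flask without methanol is the right baseline for her question. She should report the corrected values for both conditions and continue inducing as usual.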